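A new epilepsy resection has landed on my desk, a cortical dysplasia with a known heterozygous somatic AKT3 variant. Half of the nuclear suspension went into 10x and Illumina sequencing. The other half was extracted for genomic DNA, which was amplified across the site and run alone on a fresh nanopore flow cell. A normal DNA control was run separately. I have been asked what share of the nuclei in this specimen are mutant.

Seeing nanopore amplicons beside 10x data makes me ask what the template was. When it is barcoded cDNA, matching barcodes and taking consensuses can call too many nuclei mutant, possibly because chimeras and tag errors create false molecules. I would then require Illumina support for each UMI at the target gene before naming carrier types, and keep barcode-only calls for expression within those types.

Here the template is bulk genomic DNA. The reads have no cell barcodes or UMIs, and I am assigning none of them to a nucleus. There is nothing to match against Illumina, so ordinary allele counting is right.

I'll align the reads, apply the usual quality filters, and divide variant reads by all reads covering the site. The normal control will show whether that fraction clears the background error at this position. If it does, I'll double it to estimate the share of mutant nuclei, assuming the locus is diploid. I'll report that estimate with its uncertainty, noting that it describes this piece of tissue and does not identify the cell types involved.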